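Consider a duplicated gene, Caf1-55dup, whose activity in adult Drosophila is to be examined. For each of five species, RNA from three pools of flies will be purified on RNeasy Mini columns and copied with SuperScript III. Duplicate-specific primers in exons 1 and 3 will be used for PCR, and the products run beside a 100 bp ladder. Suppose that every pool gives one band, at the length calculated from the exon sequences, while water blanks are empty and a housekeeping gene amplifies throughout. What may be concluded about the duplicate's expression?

The obvious reading is that Caf1-55dup is transcribed and spliced in adults of all five species. The primers distinguish it from its parent, the result repeats in three pools per species, the housekeeping gene shows that the preparations can be amplified, and the empty blanks argue against contaminated reagents.

What could undo this is a template other than mature mRNA. RNeasy columns can let some genomic DNA through, total RNA contains unprocessed transcripts, and a water blank tests for neither. For either to mislead us, however, it would have to give a product of the same length as the spliced message. Primers in exons 1 and 3 span two introns, which both genomic DNA and unspliced RNA retain. Even short Drosophila introns are roughly 60 bp each, so those templates would give a product at least 100 bp or so longer, a difference readily seen beside this ladder. The only band observed has the length of the joined exons. Any carried-over DNA might have added a larger band, but it cannot account for this one.

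The first reading holds. Caf1-55dup is expressed as spliced mRNA in adult flies of all five species, with both introns between the primers removed. As this is endpoint PCR, the finding is that the transcript is present, without a measure of its abundance.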